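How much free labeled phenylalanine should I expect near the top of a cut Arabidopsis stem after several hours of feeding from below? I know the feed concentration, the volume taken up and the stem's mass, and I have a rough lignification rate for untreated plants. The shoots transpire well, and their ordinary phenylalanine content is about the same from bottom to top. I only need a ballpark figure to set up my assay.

A quick balance from those numbers could put your answer a hundred times too high. It assigns all the label you cannot account for to the free pool, although much may have been converted or gone elsewhere. The lignifying tissue just above the cut seems to strip phenylalanine from the rising solution. Feeding also appears to increase its consumption, making your untreated rate too low. Good transpiration and even native pools cannot tell you where the label ends up.

Anchor the estimate to a measurement instead. Rinse and extract the lowest 2 cm, quantify its free labeled phenylalanine, and divide by 20–30. With around 0.3 mM feed for six hours, expect tens of nmol/g at the base and only a few higher up. Standards covering about 0.2–100 nmol/g are a sensible start.

This rule has little testing beyond four-week-old stems under those conditions, so run one series of adjoining 2 cm segments, measuring labeled and unlabeled pools. If your top sample includes flowers, leaves or siliques, assay them separately, since they may behave differently.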